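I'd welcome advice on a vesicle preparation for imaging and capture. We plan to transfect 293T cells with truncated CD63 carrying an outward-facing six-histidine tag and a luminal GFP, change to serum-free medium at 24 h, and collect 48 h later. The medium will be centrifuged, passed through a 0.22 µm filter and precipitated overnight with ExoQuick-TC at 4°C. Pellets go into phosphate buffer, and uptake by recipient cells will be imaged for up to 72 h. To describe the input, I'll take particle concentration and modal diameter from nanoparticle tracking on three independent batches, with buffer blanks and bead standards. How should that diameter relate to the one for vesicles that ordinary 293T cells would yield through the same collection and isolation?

I picture a CD63 fusion molecule being made, passing through the secretory pathway and entering a budding membrane. Its histidine tag adds almost nothing outside, and its GFP, roughly 4 nm long, sits inside a vesicle of around 100 nm or more. Crowding or truncation could alter curvature or sorting, but to matter it would have to move the mode of the whole population by more than the roughly 10 to 20 nm that batches commonly vary. That seems unlikely, especially as scatter-mode tracking also counts the many particles carrying little or no fusion protein.

From the cell's side, I see a day of transfection followed by two days without serum. Transfection stress could add debris, and leftover reagent complexes could be counted as particles. However, the medium change removes most free complexes, while centrifugation and filtration remove larger material. With healthy cultures I would expect these effects to change yield more than modal size. Serum withdrawal may alter what the cells release, but the ordinary cells experience that too.

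Once released, a vesicle waits in warm medium, passes through a filter that trims the large end of the distribution, and spends a cold night crowded by polymer. It may emerge with co-precipitated protein or stuck to a neighbour, so its measured diameter need not be its native one. Still, tagged and ordinary vesicles receive the same treatment, and I see little reason for six histidines to cause selective clumping in phosphate buffer without added nickel or similar metals. The later uptake period has no bearing on this input measurement.

I therefore expect essentially the same modal diameter as for ordinary 293T vesicles prepared identically, roughly 100 to 150 nm, with any difference within batch variation. I would report it as the hydrodynamic mode of the precipitated particle preparation.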